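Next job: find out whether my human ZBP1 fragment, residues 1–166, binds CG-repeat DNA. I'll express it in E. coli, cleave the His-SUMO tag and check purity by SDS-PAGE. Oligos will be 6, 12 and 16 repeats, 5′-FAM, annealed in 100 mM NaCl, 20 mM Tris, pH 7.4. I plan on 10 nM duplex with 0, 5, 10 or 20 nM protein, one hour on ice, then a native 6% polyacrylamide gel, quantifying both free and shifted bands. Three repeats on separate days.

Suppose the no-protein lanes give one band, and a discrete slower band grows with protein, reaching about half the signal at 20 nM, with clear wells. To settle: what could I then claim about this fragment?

A native gel separates DNA by size, shape and charge, and a protein that stays bound during the run slows it down. Only the FAM-labelled DNA is visible, so shifted signal divided by the lane total estimates the fraction bound. Residues 1–166 contain both Zα domains, which recognise left-handed Z-DNA, and alternating CG is the sequence that adopts that form most readily. The domains can stabilise it themselves, so 100 mM NaCl is a reasonable condition.

CG repeats are self-complementary and can fold into hairpins as well as pair up. Could a second DNA form pass for a complex? It would have to be absent from the no-protein lanes, yet build up with added protein to half the signal. The same annealed stock goes into every lane, and a hairpin would run ahead of the duplex, so that is a poor explanation. Clear wells and a discrete band also argue against aggregation, and with the tag cleaved and purity checked, the fragment is the reasonable source of the shift.

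If the three days agree, I can claim that ZBP1 residues 1–166 bind CG-repeat DNA directly in vitro, forming a discrete complex with each repeat length that shows this pattern. About half of the 10 nM probe is bound at 20 nM protein, indicating apparent affinity of roughly tens of nanomolar under these conditions. I'll report it that way, with fraction bound for each oligo.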